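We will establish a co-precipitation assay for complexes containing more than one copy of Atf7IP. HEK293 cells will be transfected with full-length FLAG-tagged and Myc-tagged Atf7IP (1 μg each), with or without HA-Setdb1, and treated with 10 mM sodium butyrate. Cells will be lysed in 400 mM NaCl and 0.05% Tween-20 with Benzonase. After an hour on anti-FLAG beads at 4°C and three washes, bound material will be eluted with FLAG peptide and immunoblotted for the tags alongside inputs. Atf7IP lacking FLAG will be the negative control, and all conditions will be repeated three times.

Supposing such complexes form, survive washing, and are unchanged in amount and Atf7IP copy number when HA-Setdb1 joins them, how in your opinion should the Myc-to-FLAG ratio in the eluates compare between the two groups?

Two-tag co-precipitation works best with soluble proteins whose tagged versions mix freely and are expressed comparably between conditions. Atf7IP is a nuclear, chromatin-associated protein, so solubility is the first thing to consider. Your 400 mM salt and Benzonase should release much of it and limit bridging by nucleic acids. Setdb1 would have to change the extractable pool substantially to shift the ratio, and your inputs would probably reveal that.

Comparable expression matters because the FLAG signal includes free bait and FLAG-only complexes as well as mixed ones. A third plasmid could alter the amount or balance of the two tagged proteins. However, both encode the same protein and receive the same butyrate treatment, so they should largely move together. Balancing total DNA with empty vector keeps this small.

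The method also assumes that unseen partners don't matter, and HEK293 cells have their own Setdb1, which might bridge two Atf7IP molecules. It is probably scarce relative to the overexpressed proteins. Even if it contributed, it would limit a claim of Setdb1-independent self-association without changing the prediction, since you have supposed that the amount of complex stays the same.

I would expect the Myc-to-FLAG ratio to be about the same with and without HA-Setdb1. Each captured FLAG-Atf7IP brings down the same average amount of Myc-Atf7IP, whether or not Setdb1 is attached. HA-Setdb1 should appear in the eluate when coexpressed, and the control lacking FLAG should give little or no Myc signal.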